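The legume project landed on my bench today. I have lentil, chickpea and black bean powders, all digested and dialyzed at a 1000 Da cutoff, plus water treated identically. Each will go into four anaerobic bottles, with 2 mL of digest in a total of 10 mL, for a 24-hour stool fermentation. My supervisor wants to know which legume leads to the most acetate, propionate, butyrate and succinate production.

What matters most is knowing where each bottle begins. Dialysis does not guarantee an acid-free digest, and the water bottles cannot account for anything the legumes bring along. A comparison of final readings would be wrong by the whole starting gap and could make consumption look like production.

First, I will sample all sixteen bottles immediately after inoculating each one, centrifuge without delay and freeze the supernatants.

Second, I will compare each legume with water at time zero, one acid at a time. Lentil cannot stand in for chickpea, however alike they seem.

Third, I will sample again at 5, 10, 16 and 24 hours, since succinate can build up and disappear before the end.

Fourth, I will calculate ΔC = C(t) − C(0) for every bottle and take ΔC(legume) − ΔC(water) as the legume's effect. My table will include starting concentrations and uncertainty across replicates. I will call these net changes, because microbes consume acids as well as make them. Agreement among four bottles will not rule out carryover, as they all receive the same digest.

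Fifth, I will assay the uninoculated digests. Each makes up one fifth of its culture, so the baseline should equal 0.2 times the digest concentration plus whatever the medium and stool contribute. A mismatch would send me back to check dilutions and sampling delays.

If I lose the initial samples, that calculation gives me an estimate from stored digest. A repeat preparation would be a weaker substitute. With neither, I will report final concentrations, explain that production and carryover are inseparable, and leave the legumes unranked.

The evidence for acids persisting is limited and offers no correction factor. If my measured starting gaps prove negligible beside the effects we care about, simple endpoint subtraction will do.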